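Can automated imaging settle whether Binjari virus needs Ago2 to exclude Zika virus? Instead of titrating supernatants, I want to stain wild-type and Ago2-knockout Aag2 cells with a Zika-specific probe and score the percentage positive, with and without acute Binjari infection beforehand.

**Best answer:** Scoring per cell usually seems sufficient, but it corrects only for number, and injured cells still get counted. Binjari more than halves this knockout's viability in about four days, which likely deepens the apparent exclusion on any instrument.

Run parallel MTT viability plates on the challenge and imaging days, comparing Binjari-only with uninfected triplicates for each line. Calling Ago2 unnecessary requires comparably healthy lines throughout, doubly infected wells included, and similar intracellular Binjari levels. Without those, quantify exclusion from your wild-type images and say the Ago2 question remains unanswered.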